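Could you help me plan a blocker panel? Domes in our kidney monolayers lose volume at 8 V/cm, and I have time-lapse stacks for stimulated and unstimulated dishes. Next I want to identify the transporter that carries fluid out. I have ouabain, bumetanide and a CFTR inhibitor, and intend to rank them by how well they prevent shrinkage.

Shrinkage like this can arise because the field makes the surrounding monolayer migrate, deflating domes even when transport is inward. Your ranking could therefore reflect motility. First titrate LY294002, starting near 25 µM, until migration stops without reversing. Preincubate for an hour, keep perfusing it, and analyze only domes whose surroundings you have verified are stationary. Expect these to inflate relative to drug-treated shams, then test which blockers reduce that inflation. The evidence covers one cell line and one inhibitor, so confirm the reversal before starting the panel.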